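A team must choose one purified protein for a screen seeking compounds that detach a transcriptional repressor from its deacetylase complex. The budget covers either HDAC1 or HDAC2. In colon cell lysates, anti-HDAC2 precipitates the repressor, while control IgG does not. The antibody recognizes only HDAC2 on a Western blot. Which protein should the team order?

The choice depends on what carried the repressor onto the beads. As rough bookkeeping:

Repressor recovered = background + recovery through captured HDAC2 + recovery through directly captured HDAC1.

IgG estimates only the first term. Choosing HDAC2 assumes that the third is zero, but the Western tested denatured proteins, and the antibody may bind folded HDAC1.

It follows that input, IgG and IP lanes need probing for the repressor and both deacetylases, using selective antibodies. Yet HDAC1 could also arrive paired with HDAC2. To separate those routes, eliminate the second term by repeating the pulldown identically in HDAC2-knockout lysate. Knockdown only shrinks that term.

If HDAC1 and the repressor fall to background while remaining in the input, recovery depends on HDAC2, which supports ordering it, although direct binding still needs testing. If both persist above IgG, the antibody cross-reacts and the choice is unresolved. Subtracting knockout from wild-type signal will not give HDAC2's share, because HDAC1 may rise in the knockout; compare the inputs. Hold the order and pull down each tagged paralog separately at comparable expression.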